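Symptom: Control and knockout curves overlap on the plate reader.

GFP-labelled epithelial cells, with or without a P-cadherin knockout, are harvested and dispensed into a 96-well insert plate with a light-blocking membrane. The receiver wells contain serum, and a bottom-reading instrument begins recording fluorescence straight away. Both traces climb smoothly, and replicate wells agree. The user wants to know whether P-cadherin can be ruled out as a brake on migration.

Overlapping traces can arise because harvesting pulls apart the junctions in both cultures. Controls then pass through the pores before rejoining their neighbours, producing the same signal as cells without the protein. Frequent readings cannot recover a difference that the preparation has removed.

Repeat the run with the layer established first. Wash the cells into medium free of serum, insulin and IGF1. Multiply the manufacturer's membrane area by 120,000 cells/cm² to obtain a starting number per well. Incubate for 12 hours over a receiver plate holding the same medium. Take a baseline reading to capture early crossing, then lower the insert plate gently into a new receiver containing 10% serum and start recording. Compare the gains above baseline, correcting for any difference in brightness between lines.

This remedy is plausible for P-cadherin but needs checking in your cells. Confirm viability and border staining in spare controls at the changeover before accepting a null result. Also include sparse wells and freshly loaded wells, starved equally long. If contacts are the brake, those controls should approach the knockout trace.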